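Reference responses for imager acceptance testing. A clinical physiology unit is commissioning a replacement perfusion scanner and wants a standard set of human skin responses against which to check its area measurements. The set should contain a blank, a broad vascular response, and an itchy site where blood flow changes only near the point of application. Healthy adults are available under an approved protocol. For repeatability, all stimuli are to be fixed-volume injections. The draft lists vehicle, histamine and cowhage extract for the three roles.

A reference is useful only if its true response is known, and the third entry would make a sound scanner look faulty. Cowhage produces little flare when its spicules are applied to the skin, whereas its injected extract produces an area about an order of magnitude larger. The likely reason is that injection exposes deeper endings of mechano-insensitive C-fibres, the nerves responsible for widespread axon-reflex vasodilation. Being non-histaminergic is therefore no guarantee of a confined response. Injected chloroquine fails too, causing pain and flare with little itch.

Build the confined reference as follows.

1. Dissolve β-alanine to 8.9 mg/mL (100 mM) and, separately, BAM8-22 to 0.04 mg/mL (about 20 µM) in synthetic interstitial fluid at pH 7.4. Both evoke itch chiefly through mechanosensitive fibres. Solutions for coating spicules are 10 and 100 times as concentrated, respectively, and are not interchangeable with these. Retain cowhage only if spicules are acceptable.

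2. Deliver 50 µL of each intracutaneously to its own volar forearm site, with intervals of 10 minutes or more. Run the blank and histamine alongside them.

3. Acquire laser Doppler images before injection and 1.5 and 3.5 minutes afterwards. A field near 4.5 × 4.8 cm at a distance of 30 cm suffices.

4. Record itch and pain on separate 0–10 scales at 10-second intervals for 6 minutes.

5. For both later images, compute area = pixels exceeding baseline noise × area per pixel, and report the greater value.

6. Take approximately 1 cm² as the initial boundary for widespread flare, then confirm it with the blank and histamine. Local responses can slightly overstep it. In particular, BAM8-22 may cause a little erythema through mast-cell histamine, which is no reason to discard it at this dose.

7. Pilot each preparation, preferably on the established scanner, before accepting it as a standard. Examine any trial with spreading flare or a peak itch under 1.

Support for these choices is limited, and individuals vary. Stronger doses, other body regions and diseased skin each require fresh validation.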